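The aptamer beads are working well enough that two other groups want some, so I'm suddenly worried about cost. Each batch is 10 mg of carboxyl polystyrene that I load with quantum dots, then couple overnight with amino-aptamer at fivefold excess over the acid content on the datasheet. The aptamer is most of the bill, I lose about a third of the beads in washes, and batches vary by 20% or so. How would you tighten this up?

Cut the aptamer first. Only a small fraction of the datasheet carboxyls can accommodate DNA, so you're probably discarding nearly all of it. Oleate-capped dots can also collect at the surface and leave fewer usable carboxyls, even when titrated acid doesn't fall, so set the dose by coupling to your loaded beads.

- Titrate on 0.5 mg portions at 0.03, 0.1, 0.3, 1 and 3 nmol aptamer per mg, alongside your current recipe. Measure target binding and work just above where it plateaus. Submicron beads may need the upper end.

- Couple in a small volume of 0.1 M MES at pH 4.5 to 5, with two or three additions of fresh EDC 30 minutes apart. EDC hydrolyzes, so overnight adds little.

- Use low-bind tubes and 0.01 to 0.02% Tween 20 in aqueous washes, spin longer, and leave a little liquid over the pellet. Count beads after each stage once to locate the losses.

- Load one large batch with quantum dots, then count and aliquot it before coupling. Variable recovery changes your aptamer-to-bead ratio and may explain some of the 20%. Variable dot loading may contribute too, so recheck the dose with each new loaded batch.

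Once the smaller dose works at 10 mg, make one pooled lot for all three groups and store it dark at 4 °C. Keep a reference aliquot for comparing brightness and binding over time. Ask the groups for six months' expected use and split one larger aptamer order, which is usually much cheaper per nmol.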